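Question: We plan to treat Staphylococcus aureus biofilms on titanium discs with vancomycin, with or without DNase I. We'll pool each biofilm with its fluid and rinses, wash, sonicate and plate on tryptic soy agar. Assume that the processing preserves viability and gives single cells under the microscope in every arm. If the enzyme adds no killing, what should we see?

Best answer: Expect about equal counts. Whenever a treatment loosens the things being counted, it's reasonable to ask whether each counted object still holds the same number of individuals, since splitting groups raises a tally by itself. With staphylococci, DNase can break clumps that outlast routine homogenization, and the additional colonies can probably offset additional deaths.

That requires the arms to reach the plate with different numbers of living cells per particle. Yours all arrive as single cells, so a colony means the same thing throughout.

Plate as planned, and compare mean log10 counts with a confidence interval. If they match, report that DNase produced no detectable extra killing.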